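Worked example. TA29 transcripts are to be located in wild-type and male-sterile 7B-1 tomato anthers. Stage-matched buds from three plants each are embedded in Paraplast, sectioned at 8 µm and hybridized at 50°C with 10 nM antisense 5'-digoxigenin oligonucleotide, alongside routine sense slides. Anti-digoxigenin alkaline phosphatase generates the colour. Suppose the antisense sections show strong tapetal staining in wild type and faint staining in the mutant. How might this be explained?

The obvious reading is that TA29 transcripts accumulate in the wild-type tapetum and are much less abundant in 7B-1 at the same stage. Could the colour instead come from sticky probe, sticky antibody or the anther's own phosphatase? Those sources would also colour the sense slides, which receive the same detection reagents, so they would be readily recognized. They would also have to favour wild-type tapetum across three plants, and little endogenous phosphatase activity usually survives paraffin embedding and hybridization. With the sense slides blank, as expected, the first reading holds. The mutant tapetum contains less TA29 transcript, consistent with impaired tapetal development or function in this sterile line.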